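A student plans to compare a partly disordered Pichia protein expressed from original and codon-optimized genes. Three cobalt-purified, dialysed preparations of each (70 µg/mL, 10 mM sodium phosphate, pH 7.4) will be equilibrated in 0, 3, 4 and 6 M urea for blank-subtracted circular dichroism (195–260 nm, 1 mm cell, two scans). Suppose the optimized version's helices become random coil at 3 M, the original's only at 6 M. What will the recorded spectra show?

I start with what the instrument detects, which is a tiny difference in absorption between left and right circularly polarised light. Enough light must get through to measure it. Urea is achiral, but it absorbs strongly in the far ultraviolet, and here it is at 3 to 6 M against roughly 0.6 mM protein residues. In a 1 mm cell, I expect usable transmission to end at roughly 205 to 210 nm, with the cutoff moving upward as urea increases. Blank subtraction and a second scan cannot restore the missing light.

That matters because the random coil minimum lies near 198 nm, and even the helical minimum at 208 nm is borderline. If the protein did not unfold at all, the short-wavelength trace would still become erratic or collapse, and might produce a false trough that resembles coil.

Is there enough signal elsewhere? Taking a rough mean residue ellipticity of minus 10,000 degrees cm²/dmol at 222 nm, I get about minus 6 millidegrees. That is modest but measurable, and urea transmits adequately there. Substantial helix loss should be visible, although a small difference between preparations could be hard to resolve with two scans.

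So I expect complete spectra only at 0 M, with helical features near 208 and 222 nm, the former perhaps shifted downward by the disordered regions. In every urea sample, for both versions, the region from 195 to about 210 nm will be unreliable, and no trustworthy coil minimum will appear. The supposed difference will show as the optimized version's 222 nm signal becoming much less negative at 3 M, while the original's persists at 3 and 4 M and weakens at 6 M. I would compare concentration-normalised ellipticity at 222 nm and discard wavelengths where the detector voltage exceeds its limit. A 0.1 mm cell with tenfold more protein would extend the range somewhat, though probably not to 195 nm in 6 M urea.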